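A splicing biochemist would naturally expect the detergent Empigen to spare only proteins that touch RNA directly or are crosslinked to it. The exon junction complex, however, locks shut around RNA, and even an indirectly attached subunit still brings the RNA down. Something physically secured can stay detectable through treatment that clears away its neighbours.

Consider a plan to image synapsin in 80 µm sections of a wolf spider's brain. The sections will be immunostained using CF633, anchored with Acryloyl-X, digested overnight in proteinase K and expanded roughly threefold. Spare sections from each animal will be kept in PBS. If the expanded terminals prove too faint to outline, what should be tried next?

The natural response is to work around the harsh step, on the assumption that it leaves no target. Where material is held in place, that assumption often underestimates what can be recovered.

The protease is the counterpart of Empigen, and attachment to the gel is the counterpart of the lock. The mechanisms differ, since the complex stays assembled while these proteins are cut. Any survivors would be epitopes or bits of primary antibody, in need of new fluorescent label. Weakening the digestion instead could risk uneven expansion for no good reason.

Try staining a second time after digestion. It can substantially improve honeybee brain images, although a benefit in spiders is only a suspicion. Stain, anchor, gel and digest the spares, wash them in PBS, and repeat the original primary incubation. Wash, add secondary at 1:250 for two days at 4 °C, then wash and expand. Run once-stained and no-primary gels alongside at matched settings, and adopt the extra round if terminals brighten while the no-primary gel stays dark.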